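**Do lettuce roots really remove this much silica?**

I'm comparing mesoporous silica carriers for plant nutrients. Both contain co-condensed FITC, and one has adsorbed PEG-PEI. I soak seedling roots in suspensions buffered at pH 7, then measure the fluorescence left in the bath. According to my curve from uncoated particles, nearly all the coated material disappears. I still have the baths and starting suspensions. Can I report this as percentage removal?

**Best answer:** Your curve could show near-total removal without any roots present. PEG-PEI can make such particles around 5 to 20 times dimmer, although its positive charge suggests brightening. That estimate is poorly replicated and may differ in your buffer.

Check fresh, equally washed suspensions at equal silica concentration and one gain. Their relative brightness is R = (coated − blank)/(bare − blank).

The essential fix is to dissolve the particles and calibrate each formulation separately. Dilute each starting suspension into particle-free root bath to make standards. Bring standards, blanks and samples to 1 M NaOH, rock overnight, and read at about 490 nm excitation and 520 nm emission. All the dye now shares one environment. Use the matching curve for concentration = (signal − blank)/slope, then multiply by bath volume. Percentage removal is 100 × (1 − final mass/initial mass).

Recheck R after digestion, since a remaining gap suggests dye loss during coating. Include rootless baths for losses to the vessel, and remember that leaked dye also counts towards the signal.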